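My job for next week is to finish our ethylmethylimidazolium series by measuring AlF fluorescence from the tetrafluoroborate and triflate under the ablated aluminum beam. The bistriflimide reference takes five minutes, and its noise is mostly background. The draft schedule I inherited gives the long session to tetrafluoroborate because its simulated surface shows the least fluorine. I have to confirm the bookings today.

I'll swap the sessions. Exposure can misjudge AlF yield tenfold across anions, so I should budget from each anion's measured signal ratio, r. Tetrafluoroborate roughly equals bistriflimide, while triflate starts at 0.07–0.10 despite having similarly exposed CF₃ groups. With background noise, I need 5/r² minutes. That means about five minutes for tetrafluoroborate and up to 17 hours for triflate. These ratios have only one apparatus behind them, so I'll first alternate each salt with the reference at the same high fluence and adjust the times.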